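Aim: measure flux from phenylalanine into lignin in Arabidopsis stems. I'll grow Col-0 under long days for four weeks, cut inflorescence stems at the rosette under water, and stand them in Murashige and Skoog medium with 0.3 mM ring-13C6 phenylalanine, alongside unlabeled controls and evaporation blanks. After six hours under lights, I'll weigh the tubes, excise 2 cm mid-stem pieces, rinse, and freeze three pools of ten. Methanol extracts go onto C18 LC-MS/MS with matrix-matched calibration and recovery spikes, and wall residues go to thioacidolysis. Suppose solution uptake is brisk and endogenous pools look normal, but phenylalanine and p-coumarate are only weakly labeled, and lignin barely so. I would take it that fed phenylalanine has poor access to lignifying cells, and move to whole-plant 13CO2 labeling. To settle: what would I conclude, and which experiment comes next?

Brisk uptake shows that water passed through the cuttings, but it does not show how much labeled phenylalanine reached the middle of the stem. The proposed conclusion depends on that unmeasured step.

Several alternative explanations are weak. Evaporation blanks exclude false uptake, and cutting under water makes serious embolism unlikely. Calibration and recovery spikes argue against analytical loss, which would affect labeled and unlabeled molecules alike anyway. Normal endogenous pools argue against gross metabolic disturbance. Barely labeled lignin says little by itself, because six hours of synthesis is diluted by days of earlier deposition. The weak labeling of soluble precursors is what needs explaining.

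The solution enters at the base and passes living, lignifying tissue that can withdraw amino acids while water continues upward. As a rough estimate, uptake of 0.2 mL per stem would supply 60 nmol of phenylalanine, enough for only about 10 micrograms of lignin. A growing stem could plausibly use that much in six hours, even before protein synthesis and delivery to cauline leaves are counted. The lower stem could therefore strip much of the tracer from the sap. Weak mid-stem labeling would then reflect efficient uptake by cells nearer the cut, almost the opposite of the proposed reading, and every listed control would still look normal.

Whole-plant 13CO2 would not distinguish these explanations. It would also label sugars and many intermediates, making flux from phenylalanine harder to isolate.

The supported conclusion is only that little label reached the sampled pools, with a substantial risk that it was consumed on the way. The next experiment should repeat the feeding with one change, analyzing consecutive segments from the basal 2 cm upward for both soluble and lignin labeling. Strong basal labeling that fades with height would support depletion and identify where flux can be measured, whereas weak labeling even at the base would make poor access more credible. Depletion is plausible but unproven, and switching to 13CO2 now is very likely premature.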